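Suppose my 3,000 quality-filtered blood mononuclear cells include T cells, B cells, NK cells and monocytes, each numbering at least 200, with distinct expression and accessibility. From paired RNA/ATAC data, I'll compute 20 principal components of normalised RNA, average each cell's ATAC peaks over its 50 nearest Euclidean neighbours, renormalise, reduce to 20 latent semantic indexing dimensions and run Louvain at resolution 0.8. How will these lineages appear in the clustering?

I first want to know whose ATAC profiles each cell is being averaged with. These lineages have distinct expression, which 20 principal components should capture comfortably, and the smallest has at least 200 cells. Fifty neighbours is at most a quarter of a lineage, so nearly all should come from the cell's own. Because the measurements are paired and accessibility also differs, averaging reinforces the right distinctions.

Could the choice of 50 be decisive? Averaging that many cells reduces independent sampling noise roughly sevenfold, compared with about fivefold for 25 and tenfold for 100. All should be ample for differences this large. Serious blurring would require neighbourhoods approaching the size of a lineage, or substantial overlap in RNA space. Cytotoxic T cells and NK cells may exchange some neighbours, but that should affect their boundary without merging the populations.

I also wonder whether the lineages differ in depth, since monocytes and lymphocytes need not yield equal counts. Renormalisation will not cancel that perfectly, and one latent semantic indexing component may track it. Still, pooling 50 cells evens out much of the variation between individual cells, and the remainder would have to rival many lineage-specific peaks to scramble the groups. It is more likely to produce a subdivision within one.

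I expect T cells, B cells, NK cells and monocytes to appear as well-separated groups, with each cluster dominated by one lineage and any slight mixing concentrated between T and NK cells. Louvain at 0.8 will probably return more than four clusters, for example dividing naive from memory T cells or splitting the monocytes. The broad separation should hold over a reasonable range of neighbour counts, although it is guided by RNA and so is not independent confirmation from chromatin.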